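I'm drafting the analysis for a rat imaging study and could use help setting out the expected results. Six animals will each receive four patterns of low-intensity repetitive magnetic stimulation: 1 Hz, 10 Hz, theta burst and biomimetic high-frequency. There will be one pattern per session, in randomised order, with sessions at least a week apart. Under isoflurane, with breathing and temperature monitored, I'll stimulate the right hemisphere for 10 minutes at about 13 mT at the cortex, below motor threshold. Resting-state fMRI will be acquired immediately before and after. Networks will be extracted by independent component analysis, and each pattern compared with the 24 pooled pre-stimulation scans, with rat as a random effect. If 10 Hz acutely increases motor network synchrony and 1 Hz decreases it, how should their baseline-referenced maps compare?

I'll start with what the pooled baseline contains. Three quarters of those scans come from previously stimulated animals, so I wonder about carryover. To reverse a contrast, an effect of ten minutes of weak stimulation would have to remain comparable to the acute response a week later. Lasting changes are mainly associated with repeated dosing, so that seems unlikely. Randomised order also spreads any residue across patterns, and I can check the pre-stimulation scans against session number and preceding pattern.

Next I ask whether pooling cancels differences between days. The rat effect handles stable differences between animals, but each post-stimulation scan shares its positioning and anaesthetic state with only one baseline. With every rat receiving every pattern, this should mainly add noise. Including session within rat in the model would recover that pairing.

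Finally, every post-stimulation scan occurs later under isoflurane than its baseline, and this difference doesn't cancel. Drift would push both maps the same way, but it would have to exceed one of the stimulation effects to flip its sign. Over this short interval, with a settled, constant dose and stable breathing and temperature, I'd expect a smaller offset, although only a sham would measure it. It largely cancels when the two patterns are compared directly.

Given your premise, I'd expect the maps to show opposite signs within the motor network: positive for 10 Hz minus baseline and negative for 1 Hz minus baseline. Synchrony should rank 10 Hz, then baseline, then 1 Hz. The maps needn't be mirror images in size or extent, and changes may include the left hemisphere because the network is bilateral. I'd show unthresholded effect maps on a common scale and test 10 Hz against 1 Hz directly, since with six rats one real effect could miss the threshold. The premise gives no direction for theta burst or biomimetic stimulation.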